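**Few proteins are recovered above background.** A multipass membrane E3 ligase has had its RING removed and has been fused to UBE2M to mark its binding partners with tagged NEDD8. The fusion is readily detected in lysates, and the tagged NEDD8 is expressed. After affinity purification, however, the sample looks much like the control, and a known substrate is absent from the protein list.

Rebuild the bait as short cytosolic fragments and compare their activity before using more cells or instrument time. Expression does not establish transfer, and a fusion retaining the membrane region may barely label anything. Membrane-anchored substrates can still be labeled by a soluble bait.

1. Fuse UBE2M to the smallest cytosolic domain that might bind substrates or their ubiquitin chains. Make a second version that includes the adjacent binding region, omitting the RING from both. Domains annotated as binding ubiquitination machinery count. For AMFR, use CUE and CUE through G2BR.
2. Run both beside the existing fusion and unfused E3, in E3-deficient cells expressing tagged NEDD8.
3. Check expression, then require both increased overall conjugation and modification of the known substrate.
4. Repeat the screen with constructs that pass, adding unfused UBE2M and binding-defective controls. Verify hits with the intact ligase.

This remedy has qualitative support from a single ligase, and its mechanism is unsettled. Fragments may overlook substrates recognized in the bilayer, so rely on your side-by-side blots.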